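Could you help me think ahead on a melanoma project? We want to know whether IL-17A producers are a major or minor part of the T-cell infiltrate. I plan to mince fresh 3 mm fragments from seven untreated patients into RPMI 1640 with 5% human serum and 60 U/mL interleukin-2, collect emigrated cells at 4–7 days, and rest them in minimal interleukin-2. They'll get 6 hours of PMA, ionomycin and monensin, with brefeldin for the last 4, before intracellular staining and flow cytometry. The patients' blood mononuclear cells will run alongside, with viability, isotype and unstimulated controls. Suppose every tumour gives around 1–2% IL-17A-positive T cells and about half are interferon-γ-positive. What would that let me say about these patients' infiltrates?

T cells crawl out of tumour fragments over a few days, and modest interleukin-2 keeps them alive with some division. PMA and ionomycin then bypass the antigen receptor, while the transport inhibitors trap whatever cytokines each cell is equipped to make. You are therefore counting cells capable of producing IL-17A among those recovered.

Could emigration and culture have lost most of them? For a population of, say, 20–30% to appear as 1–2%, it would need to be underrepresented by roughly tenfold or more in all seven tumours. Interleukin-2 does restrain Th17 differentiation from naive cells, but tumour T cells are mostly antigen-experienced, and established IL-17A producers are motile, survive in interleukin-2 and generally keep that capacity over a few days. Four to seven days at 60 U/mL could shift the proportions somewhat, but is very unlikely to turn a major population into such a small one.

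You could say that IL-17A producers are a minor part of these patients' T-cell infiltrates, outnumbered roughly 25- to 50-fold by cells able to make interferon-γ. The strong interferon-γ response shows that stimulation and intracellular staining worked, while the blood samples provide a reference for IL-17A staining and the unstimulated controls set its background. Report the result as 1–2% of viable emigrated T cells after stimulation, showing each patient separately, and describe the infiltrates as strongly skewed towards interferon-γ production.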